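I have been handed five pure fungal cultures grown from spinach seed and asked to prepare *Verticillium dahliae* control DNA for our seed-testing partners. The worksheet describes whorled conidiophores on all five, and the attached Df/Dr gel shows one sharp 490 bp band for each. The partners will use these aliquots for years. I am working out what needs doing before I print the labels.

I can only call these presumptive. The lookalike *Gibellulopsis nigrescens* can give that band, as can *V. isaacii* and *V. longisporum* A1/D1, so a misnamed control could keep passing unnoticed. I will sequence all five with ITS1/ITS4 and place them in a bootstrapped tree with authenticated references for all ten *Verticillium* species and *G. nigrescens*. I will label only those that fall with *V. dahliae* and are negative with A1f/A1r beside a working positive control, since ITS can miss *V. longisporum*. A clean sequence outranks the worksheet's gel.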